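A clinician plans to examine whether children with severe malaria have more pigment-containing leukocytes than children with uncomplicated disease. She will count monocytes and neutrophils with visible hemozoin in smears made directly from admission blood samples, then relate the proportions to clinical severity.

**What should she do first?** She should standardise the counting and blind the readers to severity.

**When would hemozoin preparation matter?** It matters when synthetic crystals represent natural pigment. Loosely made nanocrystals outstimulate equal masses of parasite-sized synthetic crystals in a mouse macrophage line, while unsized acid precipitates can fall below natural pigment. Such work requires controlled synthesis, sizing and a heme-matched natural comparison.

**Does hers?** No. Her pigment formed inside the patients, so there is no batch to validate. She should count the smears and compare the groups as planned.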